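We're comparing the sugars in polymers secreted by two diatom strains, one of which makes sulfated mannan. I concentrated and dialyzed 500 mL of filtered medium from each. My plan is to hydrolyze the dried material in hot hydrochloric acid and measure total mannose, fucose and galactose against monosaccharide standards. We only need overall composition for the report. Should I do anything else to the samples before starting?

Go ahead with the dialyzed material as it is. Anion-exchange enrichment matters when mannan is measured with specific enzymes, which can be inactive in crude exudate and give a false negative. You are cleaving with acid, so there is no enzyme to inhibit, and fractionating would discard polymers you want counted. Acid also removes sulfate esters, making a sulfatase unnecessary. Hydrolyze replicates, a medium blank and standards together to correct for background and sugar loss. Report total polymer-bound mannose, without assigning it all to a particular mannan.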